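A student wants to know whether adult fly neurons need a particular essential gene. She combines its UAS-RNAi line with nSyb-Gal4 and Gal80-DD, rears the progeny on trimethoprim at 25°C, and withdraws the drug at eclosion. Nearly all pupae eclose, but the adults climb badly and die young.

**Does this show an adult requirement?**

Not yet. At 25°C, trimethoprim-stabilized Gal80-DD only partly represses this driver, so flies can emerge already damaged.

**What should she change?**

She should rear experimental and control crosses on 1 mM trimethoprim at 18°C through pupation, then move newly eclosed adults to plain food at 25°C.

**How can she tell whether development was spared?**

Day-1 climbing should match control-RNAi flies, and the knockdown's own cellular defect should be near control levels in larvae and new adults. Normal eclosion and undetectable reporters can both conceal leak.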